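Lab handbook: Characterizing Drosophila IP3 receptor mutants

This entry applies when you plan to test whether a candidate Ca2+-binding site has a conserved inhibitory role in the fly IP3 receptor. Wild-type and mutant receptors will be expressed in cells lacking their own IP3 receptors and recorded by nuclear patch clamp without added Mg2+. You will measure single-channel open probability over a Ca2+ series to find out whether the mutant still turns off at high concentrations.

1. **Use 100 µM Na-ATP with 1 µM IP3 for the main series.** This choice matters most. The tempting way to get lively patches is 5 mM Na-ATP, but that can make a poorly inhibited mutant indistinguishable from wild type. The effect is known for CD-site mutants of human IP3R1 homotetramers in DT40 nuclei, where 100 µM reveals the defect. Its extension to the fly receptor is unproven, so we require low and high ATP before accepting a negative result.

2. **Run a second series at 5 mM Na-ATP.** Hold IP3 constant and add no Mg2+, so that you can see whether the genotype difference depends on Na-ATP.

3. **Do not substitute extra IP3 for step 1.** Going from 1 to 10 µM does not bring out the defect of the human CD-site double mutant.

4. **Calculate, then measure, free Ca2+ in each buffer.** ATP chelates Ca2+, so a recipe made for one ATP level cannot simply be reused at the other.

5. **Map the whole wild-type curve at both levels.** Include its rise, peak and fall, with points well above 10 µM Ca2+. In human IP3R1, lowering ATP preserves most peak activity but shifts the peak from submicromolar Ca2+ to about 1–10 µM. Locate the fly peak directly, then record the mutant in the same solutions.

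6. **Compare genotypes only at equal ATP.** Otherwise, an ATP-driven shift could be mistaken for an effect of the mutation. Score inhibition as weakened when activation and peak are comparable and the mutant has the higher open probability where wild type is shutting down.

7. **Report both series.** If the difference appears only at 100 µM, describe it as masked at 5 mM Na-ATP without assigning a mechanism. If it appears at neither level, enter the result as "no defect detected" and state the conditions tested.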